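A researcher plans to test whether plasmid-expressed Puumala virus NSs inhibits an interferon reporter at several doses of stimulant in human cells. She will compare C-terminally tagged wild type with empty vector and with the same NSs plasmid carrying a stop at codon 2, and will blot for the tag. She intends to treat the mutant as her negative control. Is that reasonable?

**1. What is the usual way to obtain such a control, and where can it fail?**

One inserts an early stop and confirms that the band disappears. This can mislead when the stop leaves a short reading frame. NSs plasmids stopped at codon 21 lose their tagged bands but inhibit fully, seemingly through the remaining peptide, even though a tagged copy of it is inactive. Such an allele must be assayed intact and unfused beside wild type, empty vector and an allele making no product.

**2. Does her mutant raise that concern?**

It does not. A stop at codon 2 comes directly after the start codon and leaves no upstream peptide. This NSs allele also gives no detectable product from downstream starts and no significant inhibition. It is the very allele against which a later stop would be judged.

**3. What should she do?**

She has no fragment to test and no further knockout to build. She should run the dose series and blot as planned, with the codon 2 mutant as her negative control.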